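Methyl NMR comparisons of α-1-antitrypsin polymers need a cleaved, loop-inserted monomer as a reference. Glu-C is the natural choice for making it, since it cuts the reactive loop without becoming trapped. However, the Glu-C product differs from heat-induced polymer by up to a few tenths of a ppm in two clusters around the base of sheet A. These shifts could be mistaken for a subunit interface or linkage strain, yet chymotrypsin-cleaved antitrypsin overlays the polymer almost perfectly.

The mismatch comes from where the reference is cut. Glu-C cuts at P5–P4, leaving the inserted strand four residues short, whereas chymotrypsin cuts at the canonical P1–P1′ bond. The missing residues are the likely source of the shifts, though this isn't proven and the relocated chain end could contribute. Crystal structures give little warning, as affected residues sit in very similar positions in both forms.

Chymotrypsin gives the better match both for small, mostly circular, heat-induced wild-type polymers in 2D spectra and for small liver-derived Z polymers in the few peaks resolved in 1D. The advantage isn't established for longer polymers, denaturant-induced polymers or other serpins. Start with a P1–P1′ cut there too, using a protease suited to the loop, but don't assume a match. Glu-C remains suitable for telling native from loop-inserted protein.

Prepare and use the reference as follows.

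1. Incubate bovine chymotrypsin with antitrypsin at a 1:1.5 molar ratio overnight at 37 °C, then quench with protease inhibitors. Allow for losses as covalent complex. The yield is less certain, but enough for a 2D spectrum is recoverable.
2. Remove complex and uncleaved protein by anion exchange in 20 mM Tris, pH 8.0, with a 0–1 M NaCl gradient.
3. Record reference and polymer in the same buffer at 328 K. For liver Z polymers, make the reference from glycosylated plasma Z protein.
4. If you need assignments, the Glu-C product works at 321 K without deuteration. Transfer them between spectra recorded under matched conditions, starting with peaks within 0.05 ppm in ¹H.

To check an existing Glu-C reference, compare its 1D upfield methyl spectrum, which needs no labelling, with that of your smallest polymer fraction, matching conditions, variant and glycosylation. Look at valines 145, 173, 311 and 321, and don't call differences there polymer-specific on this comparison alone.

Whenever you intend to interpret small shifts between antitrypsin polymer and cleaved monomer, make the reference with chymotrypsin and accept the loss of protein.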